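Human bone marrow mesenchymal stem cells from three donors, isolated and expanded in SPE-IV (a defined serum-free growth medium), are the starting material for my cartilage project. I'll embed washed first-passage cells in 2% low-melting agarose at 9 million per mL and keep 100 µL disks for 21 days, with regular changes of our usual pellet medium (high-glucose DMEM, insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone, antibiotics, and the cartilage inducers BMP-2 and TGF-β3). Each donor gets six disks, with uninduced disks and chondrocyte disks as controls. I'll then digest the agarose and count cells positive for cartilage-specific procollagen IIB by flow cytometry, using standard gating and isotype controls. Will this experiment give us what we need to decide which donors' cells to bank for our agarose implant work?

Procollagen IIB suits your question, since it marks differentiated chondrocytes and its intracellular pool should survive agarose digestion. Background staining is unlikely to mislead you with uninduced and chondrocyte disks defining the negative and positive populations. Three donors would be few for a general claim, but you are choosing among these three, so six disks each should reveal large differences.

What happens to the cells before that readout is less secure. Mesenchymal stem cells depend on attachment and soluble factors for survival. In a pellet, they grip one another and their own matrix, so a lean medium is enough. At 9 million per mL, each cell has about 110,000 cubic micrometers, putting neighbors roughly 50 micrometers apart, or about three cell diameters. Most will touch no other cell, and agarose offers their integrins nothing to bind. Meanwhile, washing removes the SPE-IV factors they have relied on since isolation, and your pellet medium lists neither serum nor albumin. Insulin and TGF-β3 may help, but many cells could die before building a matrix of their own.

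Your controls would not reliably expose that. Chondrocytes tolerate isolation in agarose well, and uninduced disks are expected to be negative anyway. Standard gating then discards debris and reports a percentage of what remains. A disk retaining 5% of its 900,000 cells could score 80% positive and outrank one retaining most of its cells at 50%. Widespread death could also make every donor look incapable when the medium was at fault.

I would not base banking on the experiment as written. Severe cell loss is a real risk, though far from certain, and your readout could hide it. First run a one-week pilot with live/dead staining of intact disks, comparing your pellet medium against SPE-IV carrying the same chondrogenic supplements. Then use whichever preserves the cells for the full experiment, and rank donors by the absolute number of viable, procollagen IIB-positive cells recovered per cell seeded.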